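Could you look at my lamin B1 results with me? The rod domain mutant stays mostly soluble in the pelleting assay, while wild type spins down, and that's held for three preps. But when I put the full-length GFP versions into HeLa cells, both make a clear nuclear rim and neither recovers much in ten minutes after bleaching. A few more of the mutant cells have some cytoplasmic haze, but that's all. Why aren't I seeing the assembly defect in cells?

My best bet is that the mutant is being held at the rim by its farnesyl anchor, the existing lamina, or both. In the tube it has to assemble alone, whereas HeLa cells supply a membrane, wild-type lamins and binding partners. Three consistent preps make the biochemical result believable, and your cell data don't contradict it.

In order of likelihood, I'd consider these explanations:

1. The anchor is hiding it. Membrane attachment can give a poorly assembling lamin both a rim and slow recovery, so those results aren't independent evidence. This is less certain for B1 than for fly lamin, so test it by changing the CaaX cysteine to serine in both wild type and mutant. Compare these two at 24 and 48 hours, since losing the anchor itself weakens the rim. A more cytoplasmic or mobile mutant suggests the anchor was compensating.

2. Endogenous lamins are rescuing it. Knock down lamin B1 for about 72 hours and express siRNA-resistant constructs, or use a knockout line. If nothing changes, deplete B2 and A/C too. Mixing mutant and wild type in your pelleting assay, with distinguishable sizes or tags, tests whether one can pull the other down.

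3. Your FRAP is too short. Lamin B1 exchanges over hours, so a severalfold faster mutant could still look immobile at ten minutes. Extend FRAP to two or three hours, imaging every five to ten minutes.

4. The defect is real but weaker in the full-length protein. If you pelleted a fragment, the head and tail may compensate. Pelleting also depends strongly on buffer, so compare the full-length proteins across a salt series.

While cloning the serine pair, I'd try extraction, with and without knockdown. Treat cells with 0.5% Triton X-100 in cytoskeletal buffer for five minutes on ice, using 150, 300 and 500 mM NaCl, then blot supernatants and pellets for GFP and endogenous lamin B1. Greater mutant release in untreated cells means your imaging missed the defect, while a difference only after knockdown points to rescue.

The haze could be your unassembled pool, but overexpression also causes it, so score it blind in cells of matched total GFP intensity. If everything still looks alike, film cells leaving mitosis, when the lamina must be rebuilt and a slow assembler is most likely to show itself.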